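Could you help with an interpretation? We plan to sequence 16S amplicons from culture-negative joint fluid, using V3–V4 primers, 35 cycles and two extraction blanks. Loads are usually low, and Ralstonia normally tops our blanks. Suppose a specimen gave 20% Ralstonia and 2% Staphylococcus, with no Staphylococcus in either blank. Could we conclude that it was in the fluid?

Your inference assumes that every portion of a reagent carries the same background. Molecules averaging one copy per reaction or fewer are dealt out by chance, so a specimen can receive one that both controls miss. Your Staphylococcus could have arrived that way, and you would be suggesting an infection on the strength of reagent DNA.

Absence from blanks does not make a taxon real. Split your blanks before PCR and confirm that they share a dominant contaminant. Then take each blank's top five contaminants, and use whichever is most abundant in the specimen as your reference. If that is Ralstonia at 20%, accept taxa above 20%, call those at 4–20% likely only if absent from all blanks, and omit the rest, including your Staphylococcus. If the split blanks disagree, run replicate PCRs of the specimen and trust only recurring taxa that the controls do not explain.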